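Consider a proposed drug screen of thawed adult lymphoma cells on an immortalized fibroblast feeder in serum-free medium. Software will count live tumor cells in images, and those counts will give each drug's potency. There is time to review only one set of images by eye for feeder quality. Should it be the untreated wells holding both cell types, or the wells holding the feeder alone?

The choice follows from how the numbers are made.

1. Potency is fitted to survival, which is the live tumor count in treated cocultures divided by that in untreated cocultures. Both counts come from wells containing the sample.

2. A sample can disrupt its feeder. Thawed pediatric acute leukemia cells can detach immortalized mesenchymal stroma in fresh AIM-V, leaving clumps and scattered counts. For lymphoma on fibroblasts, this is a risk to check.

3. Feeder-only wells lack the sample, so they cannot reveal detachment that it causes.

4. The cocultures must therefore be inspected, before dosing and at readout, and potencies from strongly detached ones distrusted.

5. The first remedy to try is conditioned medium, which markedly reduces detachment with acute myeloid leukemia. Incubate separate, PBS-rinsed feeders at 70% confluence in serum-free medium for three days, then collect and centrifuge it. Split one thawed aliquot between fresh and one third conditioned medium on one plate, include matching feeder-only wells, and image at 24 and 96 hours.

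Review the wells holding both cell types, and adopt conditioned medium for a sample if only its fresh-medium cocultures lift.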